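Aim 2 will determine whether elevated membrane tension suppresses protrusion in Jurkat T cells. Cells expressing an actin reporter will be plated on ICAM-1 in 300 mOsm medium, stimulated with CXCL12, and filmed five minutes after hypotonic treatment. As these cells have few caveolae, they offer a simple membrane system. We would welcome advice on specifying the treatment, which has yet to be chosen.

This aim uses the strength of a treatment as a proxy for a state inside the cell. Such proxies fail where compensation intervenes, and the scarcity of one known buffer says little about the others. Jurkat cells may have few caveolae, but they have microvilli and can regulate their volume. If they absorb the chosen shock, continued protrusion would wrongly count against your hypothesis.

I raise this because stimulated HL-60 cells, also poor in caveolae, can show no detectable change in tether force or polarity at 140 mOsm, half their normal osmolarity. At 70 mOsm, tension increases and polarity is lost. The explanation is unresolved and laboratories report differing results, so for Jurkat cells this is a suspicion to test.

Please specify a titration to 150, 100 and 75 mOsm, using one, two and three volumes of water with CXCL12 maintained. Record static tether force in each cell before and five minutes after dilution, excluding multiple tethers. Commit to the mildest condition giving a reproducible rise, and confirm any effect on protrusion by stretching the substrate at normal osmolarity.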